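Picture a hand steering a cursor and overshooting again and again while its owner learns the controls. Those big opening errors dominate a regression over the whole session. The rate of correction comes out low, although the later trials, taken alone, show brisk correction.

Or picture a parasite building fatty acids from carbon-13 acetate. Measure its entire stock and the label is undetectable, probably because so much unlabelled fat, some of it scavenged, dilutes it. Twice, then, we have lumped unlike things together and made something vigorous look feeble.

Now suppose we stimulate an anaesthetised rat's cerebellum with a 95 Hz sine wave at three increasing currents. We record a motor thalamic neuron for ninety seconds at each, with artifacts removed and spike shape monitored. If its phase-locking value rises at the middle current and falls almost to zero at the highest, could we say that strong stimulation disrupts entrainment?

What have we lumped together this time? Spikes from all around the cycle. A second cluster opposite the first would lower our score, as the learning trials and unlabelled fat lower theirs, but by outright subtraction. We might announce disruption in a tightly locked cell.

And cerebellar stimulation often does lock thalamic spikes to two opposite phases, especially at effective frequencies like this one. Happily, the same recording can settle it. Draw the histogram at each current. Then double every phase, so that opposite peaks overlap, and compute the value again. Do that at every current and frequency, and judge responsiveness by the larger score. If the doubled score is high where the ordinary one collapses, your neuron is still entrained.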